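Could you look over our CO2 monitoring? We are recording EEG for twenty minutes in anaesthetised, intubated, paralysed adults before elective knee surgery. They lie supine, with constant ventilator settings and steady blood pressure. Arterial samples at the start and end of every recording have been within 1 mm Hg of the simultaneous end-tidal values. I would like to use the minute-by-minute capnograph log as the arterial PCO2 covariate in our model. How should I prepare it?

End-tidal PCO2 usually falls below arterial PCO2 because an ordinary breath includes gas from poorly perfused lung and may end before slow, CO2-rich regions empty. The shortfall is typically around 6 mm Hg under anaesthesia and larger in injured lungs. Where it exists, pausing for 10 seconds at full inspiration and reading the end of a 4-second exhalation removes it on average.

Your blood samples show that these patients have no meaningful shortfall. They agree with the capnograph at both ends of a short, steady recording, so use the log as it stands.

1. Align the capnograph and EEG clocks.
2. Discard breaths affected by leaks, suction or a missing plateau.
3. Average the remaining end-tidal values for each minute, and enter them without an offset.
4. Report the paired blood values in support of that choice.

A pause would interrupt your steady conditions without improving the estimate, and adding the customary 5–6 mm Hg would make it too high. Take another arterial sample if posture, ventilation or circulation changes during a future session.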